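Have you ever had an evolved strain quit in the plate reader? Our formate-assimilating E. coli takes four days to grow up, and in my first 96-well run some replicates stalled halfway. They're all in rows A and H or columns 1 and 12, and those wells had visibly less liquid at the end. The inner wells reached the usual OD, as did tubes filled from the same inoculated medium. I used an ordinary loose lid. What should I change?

That pattern points to evaporation. Over four days under a loose lid, the outer wells lose enough water to concentrate the salts and formate, which can stall growth. Your inner wells and tubes show that the strain and medium are fine.

For the next run, I would make these changes:

- Use only the inner 60 wells, and fill the outer 36 with 200 to 300 µl of sterile water. Fill the spaces between wells too, if your plate allows it, and keep your blanks in inner wells.
- Use 150 µl of culture under 50 µl of sterile mineral oil, which is a common setup for long E. coli growth curves. Overlay the blanks as well.
- Keep the lid on, secured with a few tabs of tape. If the reader allows it, set the top 1 to 2 °C warmer to prevent condensation.
- Scatter replicates across the plate so that any remaining position effect doesn't look like a strain difference.

Oil can change gas transfer, and growth on formate needs oxygen and, with the reductive glycine pathway, usually elevated CO2. Keep the gas supply and shaking as they were, and compare a few inner wells with and without oil on this run. If the oiled wells grow more slowly, drop the oil, since the water border alone may well be enough.

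If you need all 96 wells, try oil throughout, a plate with a built-in moat, or a humidity cassette if your reader takes one. An optically clear, gas-permeable seal is another option, but these still pass water vapour, so test one for four days with plain medium first.

At the end, check a few well volumes with a pipette, aiming for less than about 10% loss. You can still use the inner wells from your first run, but exclude the whole perimeter, including wells that looked normal, because their medium was probably concentrating too.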